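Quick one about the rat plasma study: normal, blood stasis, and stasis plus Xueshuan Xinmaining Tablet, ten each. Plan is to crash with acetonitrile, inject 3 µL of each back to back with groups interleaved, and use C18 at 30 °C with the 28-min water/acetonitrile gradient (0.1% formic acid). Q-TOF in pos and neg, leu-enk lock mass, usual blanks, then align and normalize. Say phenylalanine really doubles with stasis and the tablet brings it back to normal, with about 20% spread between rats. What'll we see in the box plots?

I'm starting with whether the peak area will track phenylalanine faithfully. It is abundant in plasma, stays largely in the supernatant after an acetonitrile crash, is stable over a long autosampler queue and ionizes well, especially in positive mode at m/z 166.086.

It does elute fairly early on C18, so I wonder about the acetonitrile-rich injection broadening the peak, or coeluting material suppressing it. But 3 µL is a small injection, and phenylalanine is normally retained beyond the salt front. To erase a doubling, suppression would have to halve the response specifically in stasis samples, and I see no reason to expect that. Detector saturation could compress the difference, though a look at the tallest peaks and their isotope ratios would reveal it.

Then there is drift, since thirty 28-minute runs take about 14 hours per polarity. The lock mass corrects mass rather than intensity, but interleaving spreads any sensitivity change across all three groups. A drift of roughly 10% would widen the boxes slightly without moving their ratios much.

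So I expect the stasis box at about twice the normal level, with the treated box back alongside normal. Setting normal to 1 and treating the 20% as a standard deviation, the normal and treated boxes should span roughly 0.85 to 1.15, and the stasis box roughly 1.7 to 2.3. The stasis box will be taller on a linear axis and clearly separated, although an extreme whisker might approach the other groups.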